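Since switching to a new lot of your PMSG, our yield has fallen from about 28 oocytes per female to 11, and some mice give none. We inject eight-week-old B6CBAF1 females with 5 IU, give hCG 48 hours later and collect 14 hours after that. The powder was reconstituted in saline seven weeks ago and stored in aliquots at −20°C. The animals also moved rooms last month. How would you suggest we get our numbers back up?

The PMSG is the likeliest cause, either because the new lot is less potent or because your aliquots have lost activity. Your schedule is sound, so I'd start with a freshly reconstituted vial and fresh hCG.

- Solutions can weaken at −20°C, especially in a frost-free freezer. Make up 50 IU/ml in sterile saline, keep single-use aliquots at −80°C and inject promptly after thawing.
- Potency varies between lots, so this one may need 7.5 IU.
- The new room may have different lighting or more disturbance. Confirm that it stays dark overnight, give hCG about two to five hours before lights-out, and allow newly moved animals two weeks to settle.

To separate these in one run, give five females each 5 IU of the stored solution, 5 IU of fresh or 7.5 IU of fresh, adding another lot if possible. Recovery with fresh 5 IU points to storage, while recovery only with the higher dose or other lot points to potency. If all groups are poor, repeat in the old room.

Look at the ovaries of any mice giving nothing. Small, quiet ovaries suggest weak PMSG or a missed injection, whereas large, unruptured follicles implicate the hCG.

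If you need eggs meanwhile, females aged three to four weeks usually give more. Should the lot prove weak, send us its number and your counts and ask for a replacement.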